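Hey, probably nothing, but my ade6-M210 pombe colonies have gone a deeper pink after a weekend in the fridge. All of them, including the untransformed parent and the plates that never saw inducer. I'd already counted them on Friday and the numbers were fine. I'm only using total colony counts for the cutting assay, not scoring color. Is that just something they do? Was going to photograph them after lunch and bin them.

Yes, that's just something they do. The ade6-M210 mutation blocks adenine synthesis, so once the cells run low on adenine from the plate, an intermediate builds up and is oxidized to a red pigment. The color keeps developing in the fridge, and people often chill plates deliberately to make it easier to score. Seeing it in the parent and the uninduced plates fits that perfectly.

Your Friday counts stand, so go ahead and photograph them after lunch and bin them. If the lids have fogged up, take them off for the pictures.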